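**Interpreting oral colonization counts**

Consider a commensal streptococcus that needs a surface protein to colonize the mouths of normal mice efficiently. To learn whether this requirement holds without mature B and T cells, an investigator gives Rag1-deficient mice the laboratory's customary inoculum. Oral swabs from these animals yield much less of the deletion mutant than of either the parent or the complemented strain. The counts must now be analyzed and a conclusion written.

Compare the groups directly: subtract the mutant's mean log10 count from the parent's, and give a confidence interval. Lower inocula are needed when an immunodeficient host carries both strains equally, because a generous dose can conceal poor colonization. Here the customary inoculum separates them in the Rag1-deficient animals themselves, so titration is unnecessary. Conclude that the defect persists without adaptive immunity. This establishes that the protein has some other function in colonization, although it may help against adaptive responses as well.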